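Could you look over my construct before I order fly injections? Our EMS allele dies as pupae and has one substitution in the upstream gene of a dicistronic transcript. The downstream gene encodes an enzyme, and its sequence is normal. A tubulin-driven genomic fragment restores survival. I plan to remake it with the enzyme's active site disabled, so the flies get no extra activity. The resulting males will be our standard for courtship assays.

Leave the active site intact and use the complete fragment for your standard. Your design assumes that the mutant chromosome makes enough enzyme, but an upstream substitution can affect the stability or translation of the whole message. Males could have enough enzyme to survive and too little to court normally, making impaired experimental males look healthy.

This concern rests on one allele at another locus, so test yours. Run replicated enzyme blots on wild-type larvae, unrescued mutants, and mutants rescued with the upstream gene alone or with both genes. Divide each band by its loading control, then by the wild-type ratio. A shortage corrected only by both genes implicates both products.

Keep your working promoter. Record deformities in all emerging adults before selecting males, then compare courtship with background-matched wild type. Address your dosage worry by testing zero, one and two copies in wild type alongside matched insertion-site controls. The disabled version is useful later, for asking which phenotypes depend on the enzyme's activity.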